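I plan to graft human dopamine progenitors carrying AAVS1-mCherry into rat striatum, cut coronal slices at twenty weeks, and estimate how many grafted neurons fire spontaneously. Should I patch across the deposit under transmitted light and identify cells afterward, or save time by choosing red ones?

Choosing by colour assumes that the label covers every kind of cell you want to count. When it skips one kind, that group's contribution disappears. Small tracer injections in young mice, for example, miss the earliest-born cortical neurons, which then get assigned to a class merely because they are unlabelled.

Your mature neurons could be skipped too. In cortical grafts, human progenitors can silence reporters during neuronal differentiation, even at AAVS1, possibly making the graft seem less active and connected than it is. I can only suspect this in dopamine cells.

I would use transmitted light. Note each cell's native red signal, fill it with a green dye, and confirm it with human nuclear antigen and MAP2. Then compare firing in visible and invisible human neurons, which should show whether colour is a safe shortcut next time.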